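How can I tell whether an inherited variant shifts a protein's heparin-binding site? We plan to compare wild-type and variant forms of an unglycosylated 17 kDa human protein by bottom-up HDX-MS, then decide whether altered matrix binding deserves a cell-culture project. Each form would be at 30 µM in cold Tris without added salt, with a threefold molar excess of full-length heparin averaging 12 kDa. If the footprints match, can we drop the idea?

Not at that dose. For a small protein in low salt, just one chain per protein can make the entire sequence seem protected while spectra and coverage collapse. Two different binding sites could then give matching maps. Several proteins probably share each chain, and additional heparin might promote aggregation or extend contacts across the surface.

Settle the ratio before comparing the forms.

1. Start each at five proteins per chain. Heparin in mg/mL is (protein in µM × chain mass in kDa) / (1000 × protein:chain ratio), so you need (30 × 12) / 5000 = 0.072 mg/mL. Treat that as the first point of a titration.

2. Add 2:1 at 0.18 mg/mL, 1:1 at 0.36 mg/mL and a heparin-free reference. Results are mixed between laboratories, so run this series on both of your proteins.

3. Label replicates for 30 seconds, along with any other times you want. Protection under protein excess shows up early.

4. Label an extra sample without heparin, and supply the equimolar dose in its acid quench. Poorer spectra or coverage here reveal interference after labeling. Stripping out heparin before digestion may then improve matters.

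5. Examine coverage alongside uptake. Look for protected regions next to unchanged ones, and note which peptides vanish as heparin rises. The most strongly protected regions can lose the most coverage.

6. If either form shows no protection, test binding in your labeling buffer, for instance by a size-exclusion shift. Once binding is confirmed, increase the heparin.

7. Compare the forms at one common ratio, using peptides recovered from both. Conventional ratios are fine if both give localized, well-covered maps at 1:1. Otherwise use 5:1.

Salt weakens electrostatic binding, so confirm any difference at physiological ionic strength before moving into cells. For now, keep the project open and run the titration.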